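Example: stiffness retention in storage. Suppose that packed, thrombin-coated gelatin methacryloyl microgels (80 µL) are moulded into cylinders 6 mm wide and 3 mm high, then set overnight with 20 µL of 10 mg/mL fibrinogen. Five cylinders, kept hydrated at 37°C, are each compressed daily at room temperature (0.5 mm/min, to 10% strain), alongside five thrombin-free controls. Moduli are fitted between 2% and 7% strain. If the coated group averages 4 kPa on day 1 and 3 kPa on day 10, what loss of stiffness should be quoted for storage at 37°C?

The fall from 4 to 3 kPa is a 25% loss of stiffness. Because the same cylinders are reused, could the testing itself have softened them? That would require the compressions to tear the fibrin or permanently rearrange the microgels. Each test, however, moves the surface just 0.3 mm over 36 seconds, with a peak stress of roughly 0.4 kPa. Both fibrin and gelatin methacryloyl tolerate much larger strains, and only nine such loadings precede the final measurement, each followed by a day of hydrated recovery. Appreciable fatigue is unlikely under such gentle treatment. Quote a loss of about 25% between days 1 and 10 at 37°C, or 75% retention.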